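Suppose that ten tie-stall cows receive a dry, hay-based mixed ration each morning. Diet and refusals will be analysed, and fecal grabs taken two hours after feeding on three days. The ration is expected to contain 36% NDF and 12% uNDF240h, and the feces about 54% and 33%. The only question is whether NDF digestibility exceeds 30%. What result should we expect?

Sorting could change the diet actually eaten, but analysing refusals accounts for it.

Every sample comes from the same point in the feeding day. Where a quantity cycles, such a schedule repeats one error, which matters if it can carry the result across the decision line. Here the marker tends to be lowest 0–4 hours after feeding and highest around 12, probably through uneven digesta flow. The estimate will likely be low by roughly one to three points.

The expected value is 100 × [1 − (12/33) × (54/36)], or about 45%. That clears the threshold by fifteen points, and an underestimate could only hide a wider margin. Sampling at 8 hours, or averaging 12 and 24, should come closer to the daily mean but cannot change this verdict. Collect as planned, and expect a clear pass.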